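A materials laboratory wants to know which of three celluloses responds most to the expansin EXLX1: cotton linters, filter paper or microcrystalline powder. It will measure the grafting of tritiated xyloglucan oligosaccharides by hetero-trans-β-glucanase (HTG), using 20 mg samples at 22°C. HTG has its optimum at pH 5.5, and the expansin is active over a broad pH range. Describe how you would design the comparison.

Model answer: The quantity sought belongs to two proteins acting together, whereas the information given describes each separately. Separate activity profiles need not predict where one protein most enhances the other, so combining them can lead to a condition with little enhancement to measure.

They would point here to pH 5.5, where EXLX1's stimulation of HTG is insignificant. Across several celluloses it is strongest at 4.5 and moderate at 6 to 6.8. This cannot be deduced, and its cause is unknown. At 5.5, the laboratory could rank noise or declare all three materials unresponsive.

I would therefore let the contrast decide the pH. Each cellulose would be incubated for 24 hours with 600 ng of expansin or buffer, in triplicate, at pH 4.5, 5.5, 6 and 6.8. After washing and subtracting inactive-HTG blanks, I would divide expansin counts by buffer counts, and rank the materials at one common pH with large, reproducible ratios, probably 4.5. All reactions would contain 0.33 mg/ml bovine serum albumin. It appears to stop HTG becoming immobilised on cellulose, and genuine stimulation persists despite it, so the ranking should reflect more than nonspecific protein effects.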